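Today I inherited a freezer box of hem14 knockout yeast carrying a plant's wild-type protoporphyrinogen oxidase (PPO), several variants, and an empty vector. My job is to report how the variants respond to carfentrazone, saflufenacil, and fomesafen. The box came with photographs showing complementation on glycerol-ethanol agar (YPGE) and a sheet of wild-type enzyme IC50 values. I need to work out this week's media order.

What would make me believe that a growing spot is resistant? Wild type would have to fail beside it. My first task is therefore to find that condition for each herbicide.

I cannot dose straight from the sheet, since yeast may need hundreds of times those concentrations. Nor can I assume one medium will serve, because saflufenacil acts best near pH 3, where carfentrazone loses strength. Could I settle on pH 5? Saflufenacil uptake probably follows its uncharged share, 1/(1 + 10^(pH − 4.4)). That is about 20% at pH 5 against 96% at pH 3, so convenience would cost me roughly fivefold. The calculation does not account for carfentrazone, so I must try each compound.

I will order YPGE at both pH 3 and pH 6, acidified after autoclaving and cooling so that it still sets. My stocks will be 100 mM in DMSO. Per liter, 5 mL gives 500 µM saflufenacil for pH 3, and 1 mL gives 100 µM carfentrazone for pH 6. I must watch for precipitation and write down whether our carfentrazone is ester or acid.

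Each condition needs a solvent-only plate at its own pH, with 0.5% and 0.1% DMSO for those two. Only the empty-vector strain should fail there.

Those doses have narrow support, and my promoter, host, enzyme, and inoculum could shift them. Wild type therefore goes first, across twofold steps at both pH values. Wherever it nearly disappears, I will compare it with the variants, using four independent cultures each and judging them against their solvent plates.

Fomesafen may never give me such a condition, however well it inhibits the enzyme. Uptake, efflux, or metabolism might be responsible, but I would be guessing. I would write "uninformative" and request enzyme or plant tests. My report will also say that plate concentrations measure neither relative potency nor field resistance.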